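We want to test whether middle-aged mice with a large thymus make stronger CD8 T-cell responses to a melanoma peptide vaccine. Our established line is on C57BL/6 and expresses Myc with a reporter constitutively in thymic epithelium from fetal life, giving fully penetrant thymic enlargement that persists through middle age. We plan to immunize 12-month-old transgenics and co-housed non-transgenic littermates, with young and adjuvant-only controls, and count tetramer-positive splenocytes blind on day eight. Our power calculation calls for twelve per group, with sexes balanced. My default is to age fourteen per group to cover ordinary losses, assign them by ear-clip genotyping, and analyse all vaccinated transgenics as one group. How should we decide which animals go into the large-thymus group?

I first need to know whether genotype is a fair stand-in for thymus size. Enlargement is fully penetrant and persists through middle age, so a carrier at twelve months should have a large thymus. Expression is constitutive, leaving no induction step to fail. Sorting by reporter brightness or thymus weight would discard animals and add an arbitrary cutoff without fixing any misclassification.

What else separates the groups? Co-housed littermates and balanced sexes cover background, environment and sex. Blind tetramer counting should work equally well in both, with adjuvant-only animals showing background. Lifelong epithelial Myc might alter T-cell selection as well as output, so the result will describe Myc-driven enlargement, but no regrouping of carriers would remove that limit.

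That leaves whether both genotypes are equally likely to reach vaccination. Fourteen to get twelve allows two losses, which is reasonable for ordinary C57BL/6 mice. These transgenics, though, have a growth driver active from fetal life in an organ sharing a confined space with the heart and lungs. Substantial enlargement over a year could cause breathing difficulty, death or humane removal. Persistence through middle age tells me that the animals examined then had large thymuses. It doesn't tell me what fraction got there, and I have no survival figure for this line.

Would that matter? If survival were, say, 70%, fourteen would leave about ten, and I'd need around twenty to be reasonably sure of twelve. Losses would probably fall on the largest thymuses, too. Extra animals would restore the numbers, but the comparison would still involve selected transgenic survivors against nearly all their littermates. Since the line is established, colony records should settle this cheaply.

I would assign by ear-clip genotype and analyse all vaccinated transgenics together, with no size threshold. Before committing to fourteen, I'd check deaths and welfare culls to twelve months by genotype and size the cohort from those figures. If they show substantial excess loss in carriers, I'd vaccinate both groups at an age before that loss begins and limit the claim to that age.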